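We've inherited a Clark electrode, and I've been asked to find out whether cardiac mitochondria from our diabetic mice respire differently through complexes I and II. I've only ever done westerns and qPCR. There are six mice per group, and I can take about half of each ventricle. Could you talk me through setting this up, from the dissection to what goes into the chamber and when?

Run each complex separately on fresh mitochondria, pairing one diabetic and one control mouse daily. Practise on spares first.

Mince the ventricle in ice-cold 250 mM sucrose, 10 mM HEPES, 1 mM EGTA, pH 7.4. Homogenise gently, spin at 800 g, then spin the supernatant at 8,000 g (10 minutes each, 4°C). Wash, resuspend in 100 µL and measure protein.

Calibrate at 37°C with air-saturated MiR05 respiration medium, zero with dithionite, and rinse thoroughly. Add 0.25 mg/mL mitochondria to fresh, stirred medium, excluding bubbles.

For complex I, add 10 mM glutamate and 2 mM malate. For complex II, add 1 µM rotenone and 10 mM succinate. Record two minutes, add 1 mM ADP, and compare oxygen consumption per milligram. ADP should at least quadruple the complex I rate. Wash out rotenone with ethanol between runs.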